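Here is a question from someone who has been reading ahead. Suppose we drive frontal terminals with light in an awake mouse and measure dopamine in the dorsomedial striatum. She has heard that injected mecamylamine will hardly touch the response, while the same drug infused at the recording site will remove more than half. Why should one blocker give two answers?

Most people would first check for a failed injection. But that same 10 mg/kg more than halves visually evoked dopamine, so the drug is active. The cause is unsettled, with dose, delay and handling all differing alongside route. Perhaps strong optogenetic drive overcomes a partial block. Perhaps the concentrated infusate acts off target, though that seems less likely, given that nicotinic blockade abolishes this response in slices. So before you write "non-nicotinic," infuse 2 µg/µL locally at 0.06 µL/min, retest about ten minutes in, and compare against saline in those same mice.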